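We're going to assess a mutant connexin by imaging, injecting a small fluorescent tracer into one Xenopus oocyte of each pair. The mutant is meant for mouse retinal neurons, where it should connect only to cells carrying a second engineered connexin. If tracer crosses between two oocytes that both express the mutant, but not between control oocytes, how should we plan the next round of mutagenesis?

Tracer crosses when channels form between those particular cells, at the dose you gave them. An engineered connexin can self-couple in oocytes without detectably doing so in mammalian cells, so postpone the mutagenesis.

Express the mutant in HEK293FT cells at levels spanning and exceeding what the retina will need, and confirm that it reaches the membrane. Measure self-docking beside wild-type, partner and incompatible-pair controls, then confirm by dual patch clamp in Cx43/Cx45 double knockouts. Mutate further if self-coupling persists at your working level. Otherwise, advance to mice, including a self-pairing control group.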